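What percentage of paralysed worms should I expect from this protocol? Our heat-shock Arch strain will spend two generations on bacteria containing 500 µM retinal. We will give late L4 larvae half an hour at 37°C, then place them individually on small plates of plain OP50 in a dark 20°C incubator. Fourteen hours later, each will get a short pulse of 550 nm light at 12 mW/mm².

The prediction turns on whether something given in advance will still be around when it's needed. A substance that is cleared quickly reflects only recent intake. If the machinery that captures it is built slowly, a long history of exposure may count for very little.

In your protocol, retinal intake ends when the larvae are singled out, before Arch has accumulated. The free pool probably drops below a useful level in roughly 6 hours, though it hasn't been measured directly. Even in fed worms, paralysis is barely detectable at 6 hours, reaches about half at 9, and nears its maximum at 12. It is tempting to predict a partial response from leftovers, but expect essentially zero, as in worms that never ate retinal. You would lose the whole batch's data despite adequate light.

To get about 90%, provide retinal while the new Arch is present. Seed each small plate with bacteria containing 500 µM retinal and leave the worm there, in the dark, until its 14-hour test. If the first night has to be on plain food, add retinal feeding at 24 hours and postpone the test for at least 3 hours more. That loads the protein already made, and you can then expect roughly four worms in five to stop.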